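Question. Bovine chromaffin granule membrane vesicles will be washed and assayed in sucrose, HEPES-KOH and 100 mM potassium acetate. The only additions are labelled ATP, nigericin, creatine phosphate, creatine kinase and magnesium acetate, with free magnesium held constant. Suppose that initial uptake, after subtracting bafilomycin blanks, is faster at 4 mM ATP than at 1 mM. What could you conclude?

Model answer. Substrate is being varied against a fixed, concentrated salt. Such a background can shape the result, because even feeble interactions count when one partner is abundant. In these vesicles the usual concern is chloride, whose optimum rises with ATP for unknown reasons. Excess chloride suppresses uptake while sparing most of the membrane potential, so it normally needs retuning at each ATP concentration.

That complication requires chloride, and this medium supplies none. Acetate is tolerated at 100 mM, and with nigericin it supports substantial uptake. Nor does the recipe add the inhibitors sulfate, phosphate or phosphoenolpyruvate.

The ordinary reading therefore holds. Compare the blank-corrected rates directly, report their ratio with its uncertainty, and conclude that 1 mM ATP does not saturate pump-dependent uptake in this medium.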